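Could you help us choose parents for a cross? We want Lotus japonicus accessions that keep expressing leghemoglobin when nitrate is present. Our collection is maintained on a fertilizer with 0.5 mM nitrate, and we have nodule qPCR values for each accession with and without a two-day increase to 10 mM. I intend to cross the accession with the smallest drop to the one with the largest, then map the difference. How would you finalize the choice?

Retest your candidates against nitrate-free controls before crossing. A small drop could mean tolerance, but it could also mean that your fertilizer had already pushed expression down. A dose of 0.5 mM permits nodulation yet can roughly halve leghemoglobin transcripts in two days, so your apparently tolerant parent might be especially sensitive.

1. Raise each inoculated accession on nitrogen-free solution, confirming that it forms effective nodules.
2. Two days before a four-week harvest, split it among 0, 0.5 and 10 mM KNO₃ and a 10 mM KCl control.
3. Quantify Lb1, Lb2 and Lb3 individually against two stable reference genes.
4. Score retention as expression at 10 mM divided by that accession's expression at 0 mM. Choose parents from the extremes of this score.
5. Calculate the low-dose loss, f = 1 − (expression at 0.5 mM/expression at 0 mM). A large f flags accessions your first screen may have flattered.

The expected size rests on limited, short exposures. To learn what permanent feeding does in your accessions, keep some plants on the fertilizer throughout.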